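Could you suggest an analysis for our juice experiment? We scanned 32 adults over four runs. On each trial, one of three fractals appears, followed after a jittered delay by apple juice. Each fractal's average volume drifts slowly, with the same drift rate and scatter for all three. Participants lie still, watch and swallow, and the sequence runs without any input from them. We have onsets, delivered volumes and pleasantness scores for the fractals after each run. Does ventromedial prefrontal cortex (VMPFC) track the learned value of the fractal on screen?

A standard model-based analysis suits this experiment. Value effects in VMPFC become ambiguous when people choose between options, because confidence in having chosen correctly rises with the chosen option's value and also correlates with activity there. Those tasks need trial-by-trial confidence ratings competing with value. Your participants make no decisions, so there is no choice for them to feel confident about, and you can proceed as usual.

1. Preprocess with motion and distortion correction, normalisation and smoothing. Inspect movement around swallowing.
2. Compute each fractal's value with V ← V + α(R − V), where R is the delivered volume and α is the learning rate. Start at the mean volume and update only the fractal shown.
3. Estimate a group learning rate from the pleasantness scores, treating them as a linear function of end-of-run value. Check that the scores follow recent volumes, which shows that people learned.
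4. Build a GLM with fractal and juice events. Modulate the fractal by V before that trial's update, and the juice by the prediction error, R − V. Mean-centre both modulators and convolve with the haemodynamic response.
5. Add motion parameters and a high-pass filter. Check that your jitter has kept the cue and outcome regressors reasonably distinct.
6. Average each participant's value coefficient within a VMPFC mask defined independently of these data, then run a one-sample t-test against zero.
7. Repeat across a few plausible learning rates, since four sets of scores constrain α only loosely, and report all of those fits.

A reliably positive coefficient supports the conclusion that VMPFC activity tracks the learned value of the cue in your task.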